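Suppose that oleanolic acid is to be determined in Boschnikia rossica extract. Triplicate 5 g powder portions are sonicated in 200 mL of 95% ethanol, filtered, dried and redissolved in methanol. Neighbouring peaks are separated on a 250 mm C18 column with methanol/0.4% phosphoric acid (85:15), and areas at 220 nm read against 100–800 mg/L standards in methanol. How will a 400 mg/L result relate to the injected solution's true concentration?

The result should closely match the true concentration, so the injected solution contains about 400 mg/L, within ordinary HPLC error of roughly a few percent. The reading lies well inside the calibration range, and samples and standards share the same solvent and chromatographic conditions, so they give the same area per unit concentration. Oleanolic acid absorbs only weakly at 220 nm, but hundreds of milligrams per litre give ample signal. Its isomer ursolic acid would inflate the area if it co-eluted, but neighbouring peaks are separated here. Any losses during extraction or drying occur before injection and have no bearing on how accurately that solution is measured.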